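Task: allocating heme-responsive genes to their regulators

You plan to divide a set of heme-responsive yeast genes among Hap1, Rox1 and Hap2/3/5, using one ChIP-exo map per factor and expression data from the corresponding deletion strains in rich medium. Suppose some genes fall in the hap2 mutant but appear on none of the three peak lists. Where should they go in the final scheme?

Look these genes up in another high-quality Hap2/3/5 ChIP dataset before assigning them elsewhere, since an independent map can recover most missed targets. Include independently established targets in the search, and count how many each map finds. Absence is more telling where recovery is high.

Assignment by elimination fails because about one in three occupied Hap2/3/5 sites can lack a ChIP-exo peak. Dependence on the complex is about as common beside those sites as beside sites supported by both ChIP and footprinting. You could end up proposing a fourth regulator for genes that Hap2/3/5 controls itself. That miss rate need not apply to Hap1 or Rox1, so check each against its own known targets.

Assign a dependent gene to Hap2/3/5 if either map has a promoter peak over its motif. If it has a proximal CCAAT motif only, list it as a candidate, because two negatives leave binding possible. Where known targets also stay undetected, footprint the motif, or mutate it and retest Hap2 dependence, before moving the gene to the indirect group.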